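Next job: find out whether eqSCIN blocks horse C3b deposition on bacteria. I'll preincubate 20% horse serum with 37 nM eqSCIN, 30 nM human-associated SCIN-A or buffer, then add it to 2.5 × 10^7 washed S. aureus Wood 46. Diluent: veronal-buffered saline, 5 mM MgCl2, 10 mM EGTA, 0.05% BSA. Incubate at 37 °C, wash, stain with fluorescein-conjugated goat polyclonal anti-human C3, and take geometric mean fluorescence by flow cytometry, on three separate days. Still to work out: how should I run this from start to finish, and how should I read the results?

Mg-EGTA leaves only the alternative pathway active, and SCIN blocks its C3 convertase, so inhibition should reduce surface C3b. Polyclonal anti-human C3 detects horse C3b by cross-reaction. Could it stick regardless of complement? Protein A is the obvious route, but Wood 46 has very little and goat IgG binds it weakly. Any binding to other adsorbed proteins should be small and shared by all three arms, so it won't mimic inhibition.

Preincubate serum with inhibitor or buffer for about 10 minutes at room temperature. Add bacteria and shake for 30 minutes at 37 °C. Wash twice in cold buffer, stain for 30 minutes on ice, wash, fix and acquire at least 10,000 bacteria at fixed settings. Include no-serum and heat-inactivated serum tubes.

Subtract the heated-serum geometric mean, express each result as a percentage of that day's buffer control, and compare across the three days. A consistent fall with eqSCIN means it inhibits horse C3b deposition. If SCIN-A stays near buffer, eqSCIN is the better inhibitor of horse complement at these similar concentrations.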